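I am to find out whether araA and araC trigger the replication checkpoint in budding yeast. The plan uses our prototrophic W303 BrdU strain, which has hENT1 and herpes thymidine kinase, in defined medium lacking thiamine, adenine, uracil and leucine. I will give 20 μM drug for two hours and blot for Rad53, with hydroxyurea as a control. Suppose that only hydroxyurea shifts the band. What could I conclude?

I would be interpreting a missing response to compounds that must be metabolised first, using a control that needs no such step. A control of that sort proves that the detector works. It cannot tell me whether the test compounds ever became capable of setting it off.

Hydroxyurea inhibits ribonucleotide reductase directly, whereas araA and araC must become triphosphates. The strain's ability to use BrdU does not show that it can activate either one. An unshifted Rad53 band could lead me to write that arabinosyl nucleotides escape the checkpoint, when the forks had scarcely encountered any. All I could really say is that this treatment gave no detectable signal in this strain.

In this medium, yeast's indifference to both drugs is mostly a failure of initial phosphorylation, so the transporter is no reassurance. Human adenosine kinase and human deoxycytidine kinase together make cells sensitive, and neither hENT1 nor thymidine kinase is required.

I will integrate that pair, under the TEF1 and ADH1 promoters respectively, into a parent and a Pol δ proofreading mutant, and verify both proteins. Keeping the same medium, I will titrate from about 10–20 μM in five-day spot tests, with kinase-free counterparts alongside. Inhibition that depends on the kinases will be my evidence that active drug is being made. Those doses may not suit a two-hour exposure, so I will then follow Rad53 over a range of times and concentrations in the strains carrying both kinases.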